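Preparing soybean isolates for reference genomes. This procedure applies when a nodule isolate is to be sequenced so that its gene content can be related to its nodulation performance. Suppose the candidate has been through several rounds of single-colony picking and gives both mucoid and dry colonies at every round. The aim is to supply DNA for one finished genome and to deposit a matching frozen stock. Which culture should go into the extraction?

Hold the extraction until you know how many organisms you have. Soybean nodule isolates can carry two distinct bacteria through single-colony picking and through nodules. Sequencing such a culture as one strain could credit the symbiont with another organism's genes.

1. Restreak part of one colony. This control shows what ordinary handling yields.
2. Divide the remainder between plain buffer and buffer containing sodium deoxycholate. The detergent treatment has succeeded where routine purification failed, but it has not been compared directly with simpler handling, so the plain tube shows whether you need it.
3. Try several dilute detergent concentrations and use one that both types survive. Killing one partner would look just like purification.
4. Vortex the tubes at maximum speed for five minutes. This is the central step, because the aim is to have each new colony start from a single cell.
5. Dilution-plate and incubate for at least a week, so that slow growers are not missed. If a type vanishes only from the detergent plates, repeat at a lower concentration.
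6. Replate several mucoid and several dry colonies to see whether each gives only its own kind. If plain buffer achieves this, omit detergent from then on.
7. Compare the lines by BOX-PCR, because appearance cannot establish identity. Stable lines with clear, reproducible differences indicate a mixture. Stable lines with matching patterns suggest variants of one strain.
8. If colonies still give both types, record purity as unresolved and postpone the reference genome, since dispersal may have failed. Reserve the word dimorphic for genetically matching forms that arise from a microscopically verified single cell.

Extract DNA only from lines that breed true. For a mixture, identify, freeze and sequence each organism separately, and repeat the nodulation measurements with each before linking any gene to performance.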